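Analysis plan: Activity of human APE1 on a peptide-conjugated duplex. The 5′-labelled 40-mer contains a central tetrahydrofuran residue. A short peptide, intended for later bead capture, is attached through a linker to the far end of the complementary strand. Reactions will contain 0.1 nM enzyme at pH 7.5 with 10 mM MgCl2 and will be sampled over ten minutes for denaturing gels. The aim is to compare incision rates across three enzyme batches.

We will use the standard buffer as proposed. Low magnesium, pH 6.8 and confirmation with a 3′ label become necessary when the abasic site itself carries an adduct such as a peptide-thiazolidine, whose incision is suppressed by 10 mM magnesium. Here the peptide is remote, and the target is ordinary tetrahydrofuran, which APE1 cuts readily under standard conditions. For each lane, we will divide product by total signal and subtract the enzyme-free background. Batches will be compared by their initial slopes, with earlier sampling if cleavage is too fast.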